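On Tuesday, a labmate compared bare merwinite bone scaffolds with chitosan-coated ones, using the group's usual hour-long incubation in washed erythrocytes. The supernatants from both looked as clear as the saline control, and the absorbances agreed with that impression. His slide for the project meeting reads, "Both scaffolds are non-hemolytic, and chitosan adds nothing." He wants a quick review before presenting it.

The slide is premature. Merwinite keeps releasing ions, so two scaffolds that tie early may cause large, unequal amounts of lysis overnight. He should incubate separate, equally loaded triplicates for 1 and 24 hours, giving each set its own saline control, water-lysed control and cell-free scaffold blanks. From blank-corrected absorbances within each set, percent lysis is 100 × (sample − saline)/(water − saline). He should present both times and assess chitosan at 24 hours. For now, the slide should say, "No hemolysis was detected at one hour."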